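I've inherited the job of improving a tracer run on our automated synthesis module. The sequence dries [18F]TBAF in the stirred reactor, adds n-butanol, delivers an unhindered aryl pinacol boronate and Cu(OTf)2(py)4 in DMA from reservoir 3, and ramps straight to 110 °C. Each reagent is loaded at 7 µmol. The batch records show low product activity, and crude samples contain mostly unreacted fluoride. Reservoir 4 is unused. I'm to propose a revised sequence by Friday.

The routine fix would be to load more precursor into reservoir 3, but that leaves copper and boronate arriving together. The fluoride never gets time with copper alone, which can forfeit about half the conversion at this loading. That should matter in a module just as it does in a hand-run vial.

I'll use the spare reservoir to separate them. Reservoir 3 gets about 4.9 mg of copper complex in 100 µL DMA, and reservoir 4 gets 7 µmol of boronate in 300 µL DMA. After drying, the program must cool the reactor to room temperature, add 200 µL n-butanol, deliver the copper, and stir for 5 minutes. Only then will it open reservoir 4, heat at 110 °C for 10 minutes, cool, and add 1 mL water.

I need to check that such a small copper volume actually gets through the line. The hold costs about 3% in decay, which is little against a possible doubling. Evidence for that gain is slim, so I'll alternate old and new sequences over several runs before changing the loading.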